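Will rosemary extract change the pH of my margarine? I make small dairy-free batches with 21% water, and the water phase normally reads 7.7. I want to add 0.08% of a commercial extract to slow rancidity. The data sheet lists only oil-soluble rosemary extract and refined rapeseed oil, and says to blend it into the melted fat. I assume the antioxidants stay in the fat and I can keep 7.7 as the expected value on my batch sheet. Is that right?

Water-phase pH depends on everything an ingredient releases into the water, including its carriers and additives. Yours is an oil-soluble extract carried in refined oil, so it releases very little, and your reasoning holds. Keep 7.7 as the expected value.

Predicting from the named antioxidant can go wrong with water-soluble blends, such as green tea powders in which catechins are only a small share of the weight. The remainder may include acid to keep the catechins stable, and it all ends up in the small volume of water. A weakly buffered margarine can then land near pH 4 when the catechins alone would suggest 6 or 7. Your data sheet shows no such water-soluble portion, so there is no reason to titrate the extract or adjust the recipe.

Blend it into the fat as directed. For your usual batch check, melt a sample at 80 °C until it separates, draw off the water and read it at room temperature. It should fall within your normal variation from batch to batch.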